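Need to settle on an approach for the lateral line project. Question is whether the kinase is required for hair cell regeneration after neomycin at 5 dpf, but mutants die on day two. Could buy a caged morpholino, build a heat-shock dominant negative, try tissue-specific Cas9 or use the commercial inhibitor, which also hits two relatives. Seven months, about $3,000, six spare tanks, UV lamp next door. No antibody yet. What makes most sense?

I'd use the inhibitor for the main experiment and start tissue-specific Cas9 now to confirm the target. The drug lets neuromasts develop normally and gives you an answer within weeks, while the genetics addresses the two relatives.

First, find the highest dose that larvae tolerate for 48 hours without losing undamaged hair cells, trying roughly 0.1 to 30 µM. At 5 dpf, give 400 µM neomycin for 30 to 60 minutes, rinse, and only then add inhibitor, so it can't alter the killing. Refresh it daily and count hair cells in the same four or five neuromasts at 2, 48 and 72 hours, using 10 to 15 larvae per group and three clutches. Include DMSO and drug-only controls, plus EdU over the first day to separate failed proliferation from failed differentiation. Count with a reporter or parvalbumin staining, since FM1-43 also depends on working transduction channels.

If regeneration drops, test F0 crispants of the two relatives, singly and together. If they are well edited, regenerate normally and still respond to the drug, your kinase is the likely target. If nothing happens, check that the drug works in fish by seeing whether early treatment mimics the mutant.

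Drive Cas9 in supporting cells, since they produce the new hair cells, and include a fluorescent marker and two validated guides. Allow a month for cloning and three for raising founders, then assay F1 larvae directly. Crossing founders to your heterozygotes helps, because half the offspring have only one allele left to cut. Four tanks and about half the budget should cover it. Check neuromasts before neomycin, as the gene will also be missing during their development.

The heat-shock dominant negative is the better partner if you lack a suitable promoter or expect developmental defects, though it may also inhibit the relatives. Skip the caged morpholino, which will be heavily diluted by 5 to 8 dpf. It also leaves existing kinase to decay, so you might need to uncage about a day before neomycin, and the real lag would be hard to check without an antibody.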